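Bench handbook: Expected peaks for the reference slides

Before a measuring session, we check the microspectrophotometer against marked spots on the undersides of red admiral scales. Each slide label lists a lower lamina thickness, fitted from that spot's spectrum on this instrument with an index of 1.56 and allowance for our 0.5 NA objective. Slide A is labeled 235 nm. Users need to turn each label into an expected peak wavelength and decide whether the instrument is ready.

Use the ordinary thin-film calculation for these slides, with nothing added.

An empirical correction matters when converting between sectioned thickness and reflectance. In that case, measured features often lie 40–80 nm to the red of the calculation, as if the lamina were 20–25 nm thicker, and neither tilt nor coating explains it. Our labels, however, were fitted from spectra on this instrument. Any such shift is already contained in them, and adding it again would make a healthy instrument look faulty.

1. Mount the slide and find the marked spot with the 0.5 NA objective. Thickness varies across a scale, so the label applies only there.

2. Calculate the normal-incidence maximum from λ = 2nd/(m + ½), with n = 1.56, labeled thickness d and m = 1. Keeping the original index ensures that you simply reverse the original fit. Slide A gives about 489 nm.

3. Shorten this by 2.5%, because the fit allowed for the objective's cone of light. The expected peak for slide A is about 477 nm.

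4. Take fresh dark and reference readings, then record the spot several times, refocusing each time. The spread shows how closely you can expect a broad peak to repeat.

5. Compare the mean peak with the expected value. Proceed if they agree within that repeatability and the uncertainty of the original fit.

6. If they disagree, check the spot position, focus, reference and wavelength calibration, and try a second slide to distinguish specimen damage from instrument drift. A peak 50 nm too red signals a real problem here.

7. Log the label value as an optically fitted thickness, so that nobody mistakes it for an anatomical one. Evidence on the difference between the two is mixed across labs, and anyone who needs physical thickness should check it with paired sections and spectra.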